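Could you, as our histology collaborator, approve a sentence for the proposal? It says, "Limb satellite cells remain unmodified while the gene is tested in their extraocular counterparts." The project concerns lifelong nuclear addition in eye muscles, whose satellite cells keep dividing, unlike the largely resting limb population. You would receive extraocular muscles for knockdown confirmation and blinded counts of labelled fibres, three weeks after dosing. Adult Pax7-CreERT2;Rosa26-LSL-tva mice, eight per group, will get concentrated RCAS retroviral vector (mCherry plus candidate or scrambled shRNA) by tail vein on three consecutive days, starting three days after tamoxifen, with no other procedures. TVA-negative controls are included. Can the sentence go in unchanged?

The limb is protected in this design only if the vector cannot modify its satellite cells. Pax7-CreERT2 will switch on TVA in satellite cells throughout the body, and tail vein injection reaches both limb and eye muscles. Neither the driver nor the route distinguishes the two, so the sentence depends on limb cells being at rest and on RCAS being unable to infect resting cells.

Neither condition is absolute. Satellite cell activity varies among limb muscles and with age, and postural muscles such as the soleus continue to add nuclei without injury. Some cells will probably be cycling during three days of dosing. Retroviruses also differ in their dependence on division. Murine leukaemia vectors essentially require mitosis, but RCAS derives from an avian virus that can integrate in nondividing cells, although less efficiently. Deep quiescence may still keep transduction low, but repeated doses of concentrated vector make zero an unsafe assumption.

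The absence of other procedures removes the concern that surgery or deliberate injury would activate limb cells, and scrambled shRNA accounts for general effects of infection. The TVA-negative mice, however, show only whether entry requires the receptor, which limb satellite cells in the experimental mice will carry. Because only extraocular muscles come to histology, limb transduction would go unseen. The eye muscle counts could be perfectly informative while the sentence was false.

I would replace it with, "We expect preferential transduction of extraocular satellite cells and will measure transduction in limb muscle." Please send soleus and tibialis anterior from the same animals so that I can score mCherry in Pax7-positive cells and in fibres against the TVA-negative background. If labelling is negligible, you can report that those muscles were spared within the detection limit. If it is appreciable, describe the knockdown as extending to limb satellite cells and drop the claim of eye muscle selectivity.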